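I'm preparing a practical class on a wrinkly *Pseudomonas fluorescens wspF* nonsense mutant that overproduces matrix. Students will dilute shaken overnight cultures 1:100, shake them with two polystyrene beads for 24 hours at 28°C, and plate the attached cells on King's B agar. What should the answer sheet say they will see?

Those cells divide many times while bearing a cost, which gives any unburdened relatives a chance to outbreed them. Likewise, when bacteria carry an enzyme that marks their DNA with permanent edits, the edited share can peak and then fall, probably because costly edits slow their carriers.

Your strain's cost is matrix, and suppressor mutants that make less of it probably gain during the overnight. Students promised uniform plates would overcount wrinkly cells or blame their sterile technique.

Write "mostly wrinkly, with perhaps 20–40% smooth", adding that sticking to a bead does not ensure a pure population. The range has a narrow basis, so have each group measure it. They should start from a wrinkly colony, disperse and plate the overnight inoculum, and do likewise with the bead harvest. Ask for the smooth fraction from both.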